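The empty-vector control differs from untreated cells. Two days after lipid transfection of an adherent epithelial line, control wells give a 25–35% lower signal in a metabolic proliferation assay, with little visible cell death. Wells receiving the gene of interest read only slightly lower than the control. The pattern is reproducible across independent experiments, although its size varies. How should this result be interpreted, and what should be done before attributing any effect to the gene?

The drop most likely reflects transfection stress, which can slow growth or metabolism without killing cells. Empty vector is therefore the proper baseline, and a gene effect is not yet established.

1. Compare untreated, lipid-only and empty-vector wells. A lipid-only drop implicates the reagent, whereas a DNA-dependent drop suggests complex toxicity, DNA sensing or endotoxin.
2. Halve the DNA and lipid, use matched endotoxin-free preps, and change the medium after 4 to 6 hours. If empty vector induces interferon (check IFNL1 by RT-qPCR), titrate DNA down to a tenth at fixed lipid, without carrier, which may ease the response without costing efficiency.
3. Confirm expression and efficiency, because untransfected cells dilute real effects.
4. Measure proliferation directly, ideally by EdU in transfected cells, comparing the gene with empty vector and an inactive mutant within at least three independent experiments.

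If the control effect persists, use an inducible stable line, with an inducer-treated empty-vector control.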